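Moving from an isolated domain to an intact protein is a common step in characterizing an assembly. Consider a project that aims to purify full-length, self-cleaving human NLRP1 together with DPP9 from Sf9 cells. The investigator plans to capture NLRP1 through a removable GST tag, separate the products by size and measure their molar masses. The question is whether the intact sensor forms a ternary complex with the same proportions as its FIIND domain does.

Include a separate source of UPA in the first coexpression. The ternary complex needs a free UPA in addition to the one within the complete FIIND, and self-cleavage cannot be assumed to provide it. When the isolated human FIIND M1184V is coexpressed with DPP9 in Sf9 cells, the two copurify through affinity capture and gel filtration, but SEC–MALS reveals essentially bare DPP9 dimer. Supplying UPA produces a species of about 250 kDa.

Whether cleavable full-length NLRP1 has the same need remains open. When immobilized for SPR, it binds DPP9 over ten times more tightly than the isolated domain does, without added UPA, possibly with help from avidity. Added UPA is therefore a starting point, and the procedure includes a control.

1. Build SUMO–UPA with SUMO fused directly to residue 1213. Host proteases remove SUMO and expose the native N-terminus.
2. Coexpress it with DPP9 and TEV-cleavable GST–NLRP1. Consider M1184V if the project allows, since it keeps the isolated domain almost entirely monomeric.
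3. Grow a small parallel culture without SUMO–UPA. Results differ between laboratories even for the isolated domain, so the check must be made on your own material.
4. Take both preparations through GST capture, TEV cleavage and gel filtration. Shared fractions do not demonstrate ternary assembly.
5. Reinject the candidate fractions for SEC–MALS, starting with 50 µl at 0.5–1.0 mg/ml on Superose 6.
6. Calculate the expected mass as the DPP9 dimer, about 200 kDa, plus one NLRP1 construct and one UPA. The 250 kDa benchmark applies only to the isolated domain, although a peak near 200 kDa is still consistent with DPP9 alone.
7. Confirm the composition of any heavier species, because one UPA adds little to so large a particle.

Retain SUMO–UPA for production unless the control yields the heavier species and is shown to contain the additional UPA.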